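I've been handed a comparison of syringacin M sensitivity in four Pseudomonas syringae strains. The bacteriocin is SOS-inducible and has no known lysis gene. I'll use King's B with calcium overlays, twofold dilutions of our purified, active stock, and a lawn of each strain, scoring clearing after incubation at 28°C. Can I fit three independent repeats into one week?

That depends on whether the agent needs an extra step to reach its target. Anything confined where it was made will seem feeble, as Cas13 guide RNAs do when they linger in the nucleus while their targets lie in the cytoplasm. Syringacin M probably suffers this in co-culture, where induction gives no suppression and the mixture has to be dried and regrown.

But confinement needs a producer cell, and my plates contain none. Purified protein is already free, and lands directly on the lawn. I'll run ordinary spot tests from separate overnight cultures on Tuesday, Wednesday and Thursday, and read each the following day.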